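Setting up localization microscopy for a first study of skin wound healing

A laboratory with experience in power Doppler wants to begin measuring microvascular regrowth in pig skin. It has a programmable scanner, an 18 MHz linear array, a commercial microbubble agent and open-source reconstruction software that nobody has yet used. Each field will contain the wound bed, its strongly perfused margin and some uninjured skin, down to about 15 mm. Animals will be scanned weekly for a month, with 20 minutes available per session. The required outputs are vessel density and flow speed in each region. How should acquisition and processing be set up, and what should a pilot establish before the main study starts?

I would record two fixed planes per session, for about five minutes each, during a steady infusion. That leaves time for positioning, a 30 second precontrast recording and two to three minutes for contrast to plateau. Clamp the probe over sterile gel without pressing, since slight pressure closes dermal vessels. Tattoo landmarks, choose sites with little respiratory movement, and standardize anesthesia and skin temperature.

Start with three to five plane wave angles, 500 compounded frames per second and a mechanical index near 0.1, saving IQ in blocks of one to two seconds. Confirm that the scanner can save at that rate. Infuse through an ear vein, keep the agent mixed, and titrate until bubbles are separate in the margin, where crowding comes first. Pigs can develop acute pulmonary hypertension with microbubbles, so start slowly and agree monitoring and dose limits with the vet.

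Learn the software on its example data first. Then apply motion correction, SVD filtering, localization and tracking, initially requiring ten frames per track. Lift any cap on detections that frames routinely reach, even one above the expected bubble count, or the bright margin may make the bed look avascular. This also admits false detections, so suppress residual clutter and noise before localizing, and threshold against local noise. Filter gently to preserve slow flow, trying amplitude modulation if it is still lost. Report vessel length per area and median speed by region, using equal accepted recording time and a fixed grid of about 10 µm. Density will represent detected perfused vessels rather than every capillary.

A pilot in one or two pigs, covering an early and a later wound, should establish that bubbles are detectable at 15 mm, that precontrast data give almost no tracks, and how long density takes to level off in each region. Remove and replace the probe to measure repeatability for the sample size calculation, and compare regional trends with terminal CD31 staining. Check for shadowing too, as scabs and trapped air mimic absent vessels, and moist dressings help prevent scabbing.

If filling is slow, use one plane for ten minutes. If penetration fails, transmit nearer 12 to 15 MHz if the probe allows. Keep power Doppler at every visit as a fallback.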